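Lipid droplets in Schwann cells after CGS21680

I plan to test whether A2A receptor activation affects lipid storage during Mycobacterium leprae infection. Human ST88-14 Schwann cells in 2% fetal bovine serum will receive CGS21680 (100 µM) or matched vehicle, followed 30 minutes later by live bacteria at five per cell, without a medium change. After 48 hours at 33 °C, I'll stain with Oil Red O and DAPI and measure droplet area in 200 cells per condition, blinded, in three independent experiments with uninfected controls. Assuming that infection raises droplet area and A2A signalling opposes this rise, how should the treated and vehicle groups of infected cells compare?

The comparison rests on the two infected groups differing only in A2A activation. Serum, temperature, solvent, inoculum and incubation time are shared, so their effects on baseline lipid storage should largely cancel. Any droplet fusion or shrinkage during Oil Red O staining should also affect both groups and is unlikely to reverse their order.

One thing that does not automatically cancel is bacterial load. The agonist is present throughout uptake, so treated cells could acquire fewer bacteria and make fewer droplets for that reason. However, explaining a clear decrease would require a substantial change in entry, and nothing given suggests one. Differential growth is negligible because M. leprae takes roughly two weeks to double. Reduced uptake would also change the explanation for smaller droplet area without changing its direction.

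The other unmatched factor is drug action elsewhere. CGS21680 binds A2A at tens of nanomolar, so 100 µM should saturate it and may engage other adenosine receptors, including the Gi-coupled A1 and A3 subtypes. To erase the expected difference, these would have to be sufficiently expressed and drive lipid storage about as strongly as A2A opposes it. That is possible, but there is no particular reason to expect it here. The dose mainly limits attribution to A2A, which lower concentrations or blockade with ZM241385 at a suitable agonist dose could strengthen.

Under the stated assumptions, infected cells given CGS21680 should have a smaller Oil Red O-positive area per cell than infected cells given vehicle. The vehicle group should lie above the uninfected baseline, and the treated group should move back towards it, although not necessarily all the way. The uninfected controls, with and without agonist, will show how much of that decrease is specific to the infection-induced rise.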